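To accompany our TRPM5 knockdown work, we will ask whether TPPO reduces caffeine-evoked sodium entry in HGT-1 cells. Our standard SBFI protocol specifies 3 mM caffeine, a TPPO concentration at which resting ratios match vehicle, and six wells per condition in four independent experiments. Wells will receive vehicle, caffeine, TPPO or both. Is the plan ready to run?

Review: Subtraction can mislead when a reagent alters the measurement by a second route. Peroxide, used to link two cysteines in a channel, can also reduce current through just one, inflating the link's apparent effect. The corresponding danger here is that 500 μM TPPO raises the sodium signal about as much as caffeine does, possibly through other channels, masking a contribution that knockdown reveals.

That masking needs TPPO to generate a signal itself. Your concentration leaves the baseline unchanged, which is the condition for using a blocker in support of knockdown. Run the plan as written. At 30 minutes, compare combination minus TPPO with caffeine minus vehicle, and report any reproducible reduction beside the knockdown results.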